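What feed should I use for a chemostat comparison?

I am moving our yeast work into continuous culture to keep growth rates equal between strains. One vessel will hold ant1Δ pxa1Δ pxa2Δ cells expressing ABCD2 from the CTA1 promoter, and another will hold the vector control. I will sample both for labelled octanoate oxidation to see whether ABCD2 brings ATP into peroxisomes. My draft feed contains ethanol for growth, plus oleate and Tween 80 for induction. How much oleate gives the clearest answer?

Use none, and drop the Tween 80 as well, because it is an oleate ester. Keep ethanol as the carbon source. CTA1 is active on it, and the cells will have enough β-oxidation machinery for your measurement.

Your draft feed would continually replenish oleoyl-CoA. ABCD2 handles that substrate well, apparently at the expense of ATP, so stronger induction could leave you with two vessels that look alike. Including ethanol alongside the oleate does not remove the competitor, and you cannot count on rinsing the samples to restore the signal.

Wash samples from the ethanol-only vessels into glucose-free saline and incubate with 10 µM [1-¹⁴C]octanoate at pH 6 for an hour at 28°C in sealed vials. Acidify, trap the CO₂, and compare the strains by labelled CO₂ plus acid-soluble products per cell per hour.

The mechanism is an inference from whole cells, and changing the feed also changes metabolism. You can probe it afterwards by adding oleate to both feeds, which should narrow the gap. Confirm any positive with a peroxisomal ATP sensor, because octanoate activation requires CoA too.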